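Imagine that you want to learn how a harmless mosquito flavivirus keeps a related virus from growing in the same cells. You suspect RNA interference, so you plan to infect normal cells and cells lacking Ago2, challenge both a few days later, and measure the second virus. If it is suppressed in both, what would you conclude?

You can conclude nothing about Ago2 until you know how the cells are doing. With Binjari virus, acute infection more than halves viability in C6/36 and Ago2-knockout Aag2 cells. Other pairings need checking. Some apparent exclusion is therefore probably just sick cells making little virus, however carefully you matched densities and challenge-only controls. So test each line's viability against its own uninfected control, right through harvest, and compare first-virus loads. Trust the knockout when both lines remain comparably healthy and similarly infected. When they don't, measure exclusion where RNA interference is intact and leave the gene's role unanswered.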